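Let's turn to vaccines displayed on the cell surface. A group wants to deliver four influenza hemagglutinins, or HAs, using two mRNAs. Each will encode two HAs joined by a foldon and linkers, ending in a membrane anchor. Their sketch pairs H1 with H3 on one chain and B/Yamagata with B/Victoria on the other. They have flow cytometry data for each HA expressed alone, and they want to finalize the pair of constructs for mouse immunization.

Grouping the two B antigens looks tidy, but notice what it forces. One of them has to sit behind the other. B/Victoria HA can elicit poor inhibition titers when another domain precedes it, even if that domain is another B HA. Foldons and generous spacing don't make the positions equivalent.

Should the anchor change our thinking? Don't count on it. Secreted and membrane-bound two-HA fusions tend to perform similarly, so settle the order first.

You have two chains, which gives you two front positions. Give each to a B HA, immediately after the signal peptide, and put an influenza A HA behind it. You might use Victoria then H3, and Yamagata then H1. Any later addition belongs downstream of the HAs or on its own mRNA.

Support for this rule is limited to mice and one Victoria strain, so test your version. Verify full-length expression, immunize alongside separately encoded HAs, and measure hemagglutination inhibition for all four strains. Subtract the control's mean log2 titer from the fusion's, raise two to that power, and report that ratio with its confidence interval.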